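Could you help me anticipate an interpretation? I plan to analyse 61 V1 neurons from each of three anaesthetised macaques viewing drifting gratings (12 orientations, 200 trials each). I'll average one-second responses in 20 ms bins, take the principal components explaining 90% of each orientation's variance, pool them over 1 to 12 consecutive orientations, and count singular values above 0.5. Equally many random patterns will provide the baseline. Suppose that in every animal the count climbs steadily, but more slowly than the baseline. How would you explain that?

Your count rises when a new orientation contributes patterns lying sufficiently outside those already pooled. Random patterns in 61 dimensions initially overlap little, so they add dimensions almost as fast as possible. Slower growth means that your response patterns overlap more than random ones do.

I would consider whether residual noise produces the climb, since the 90% cutoff can retain some noisy components. Averaging 200 trials reduces noise about fourteenfold, so well-driven responses should dominate the leading components. Noise may steepen the curve, but it generally makes patterns look more independent. The 61-neuron ceiling also limits growth, but it applies equally to your baseline and cannot itself create the gap.

I would explain the result as partly shared, partly distinct population activity across orientations. V1 neurons are broadly tuned, so neighbouring orientations recruit many of the same cells, and common onset dynamics and strongly responding neurons add further overlap. Each step in orientation also recruits somewhat different cells or response timing, contributing some new dimensions. The population therefore reuses patterns while gradually extending its subspace, occupying fewer dimensions than unrelated patterns would. The exact count depends on your thresholds, but that qualitative reading is sound.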